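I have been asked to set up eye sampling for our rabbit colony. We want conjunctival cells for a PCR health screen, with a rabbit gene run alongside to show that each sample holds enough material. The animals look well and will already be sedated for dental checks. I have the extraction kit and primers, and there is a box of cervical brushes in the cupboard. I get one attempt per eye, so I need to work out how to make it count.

My instinct is to scrape harder, but a loosened cell only counts if the device carries it away and releases it during extraction. On healthy cat conjunctiva, a small, soft flocked swab can recover roughly five times more host DNA than a cervical brush, even under anaesthesia. Sedation therefore gives me no reason to trust the brush.

I will order small flocked swabs. Rabbits may differ, so I will first use both devices on each animal, randomising eyes, and subtract swab Ct from brush Ct for the host gene. Positive differences favour the swab, by about twofold per cycle.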